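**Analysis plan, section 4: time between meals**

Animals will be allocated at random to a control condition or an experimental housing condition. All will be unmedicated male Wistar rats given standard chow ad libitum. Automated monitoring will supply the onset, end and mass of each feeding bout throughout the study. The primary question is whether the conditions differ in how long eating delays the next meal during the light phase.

These records arise as rats repeatedly add food to a gut that empties between bouts. In this strain and sex, freely eating chow by day, the resulting fullness predicts intervals better than the satiety ratio (first interval over first meal mass), although scatter remains wide.

We will therefore initialize fullness at zero after a long pause and compute, for successive bouts, F_next = max(0, √F − 0.00055 × s/2)² + g. Here s is seconds since eating ceased and g is grams consumed. Within each condition, pooled light-phase intervals will be regressed on meal-end fullness with an intercept. The primary outcome will be the difference in predicted interval at a common, observed fullness.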